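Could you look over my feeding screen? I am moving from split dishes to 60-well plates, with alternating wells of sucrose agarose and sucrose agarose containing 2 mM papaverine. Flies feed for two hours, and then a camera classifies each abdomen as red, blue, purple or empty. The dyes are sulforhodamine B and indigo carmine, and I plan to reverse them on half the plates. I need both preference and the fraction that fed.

That layout could exaggerate avoidance and undercount feeders. Papaverine makes indigo carmine less visible over time, so your camera may classify flies that ate blue papaverine food as empty, and mixed feeders as red. Averaging the two arrangements only dilutes the error.

Put sulforhodamine B in every papaverine well and indigo carmine in every plain well, with no reversal. Measure dye preference on separate plates containing only red and blue sucrose. The fading has been described only qualitatively, so photograph fly-free blue wells with and without papaverine, both fresh and after your full storage and feeding time.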